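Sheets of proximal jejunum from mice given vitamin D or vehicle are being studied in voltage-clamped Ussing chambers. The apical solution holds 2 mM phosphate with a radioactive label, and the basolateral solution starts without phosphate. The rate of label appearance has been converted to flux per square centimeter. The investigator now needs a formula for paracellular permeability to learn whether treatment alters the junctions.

Reverse both the gradient and the tracer in matched tissue, and compare that flux, Jba, with the absorptive flux, Jab. The reason follows from what each contains.

At zero voltage, a donor concentration C drives diffusion P·C from either side. Apical phosphate also feeds an absorptive carrier, giving

Jab = Vmax·C/(Km + C) + P·C, whereas Jba ≈ P·C.

Both terms are constant over time and survive clamping, so a linear record cannot distinguish them. Subtraction can:

Active flux ≈ Jab − Jba, and P ≈ Jba/C.

NaPi-IIb has a Km of about 0.05 mM, so at 2 mM the carrier term is nearly Vmax. Taking Jab/C as permeability therefore multiplies the true value by

Jab/Jba ≈ 1 + Vmax/(P·C).

Low expression makes Vmax small, but P·C may be smaller still, in which case the error exceeds twofold. A treatment that raises Vmax would then masquerade as leakier junctions. Jab alone supports only an apparent total permeability.

The same equations set the working concentrations. The active share is approximately Vmax/(Vmax + P·C), which is one half at C = Vmax/P and one tenth at nine times that. Start near 0.1 mM for carriers and 70 mM for diffusion, with Ringer at pH 6 to restrain precipitation. Adjust using your estimated Vmax and P, then verify symmetry with a confidence interval on Jab/Jba. Existing evidence is too narrow to supply a universal crossover.

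Because diffusing ions generate voltages, P can also be checked electrically. Apply low-NaCl and then high-phosphate solution to one surface, and repeat on the other. Remove liquid junction potentials, solve the Goldman–Hodgkin–Katz equation for permeability ratios, and make them absolute using resistance. Check carrier function by confirming that ileum exceeds jejunum at 0.1 mM.

The derivation assumes no secretion or edge leak, either of which inflates P. It cannot identify the carrier without inhibition or knockout. Nor does symmetry at an unphysiological 70 mM, where osmotic and electrical gradients can arise, establish the passive share in vivo.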